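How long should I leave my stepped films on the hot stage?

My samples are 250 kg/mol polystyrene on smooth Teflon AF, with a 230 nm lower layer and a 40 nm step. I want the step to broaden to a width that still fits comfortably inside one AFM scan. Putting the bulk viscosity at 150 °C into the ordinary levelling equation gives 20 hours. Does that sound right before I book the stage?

Plan on about four hours, because your calculation omits wall slip. Even in slow levelling, polystyrene above roughly 100 kg/mol on this coating has a slip length b of 300–350 nm. That plateau scales with monomer size times the number of monomers between entanglements, and only short chains give tens of nanometres. Divide the no-slip time by F ≈ 1 + 3b/h₀, where h₀ is the base plus half the step. With b ≈ 340 nm and h₀ = 250 nm, F is about 5. Take an earlier scan to check the pace.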